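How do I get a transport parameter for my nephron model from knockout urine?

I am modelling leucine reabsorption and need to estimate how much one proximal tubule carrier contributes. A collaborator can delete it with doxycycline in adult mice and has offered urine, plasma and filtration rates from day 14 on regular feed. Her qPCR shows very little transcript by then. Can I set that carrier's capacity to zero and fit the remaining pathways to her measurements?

Best answer: Zero is unsafe at that date. Tubule cells survive and keep protein they made before deletion. For a stable carrier, something like two thirds could remain in cortex, where most leucine is recovered. Your fit would credit its activity to other pathways.

Ask her for a different collection:

1. Treat age-matched knockouts and control littermates with 2 mg/mL doxycycline in 2% sucrose on days 0–10, then again on days 28–30.
2. Split each genotype between isocaloric 18% and 40% casein by day 28.
3. Habituate them to metabolic cages on days 32–34, and sample on days 35–36.
4. Blot cortical and medullary membranes separately. Depletion is 1 − (normalized knockout signal / normalized control signal), and cortex should reach about 0.9.

Use the measured cortical remainder as your starting estimate of residual capacity. Fit both diets, because reabsorption with capacity to spare tells you little about its upper limit.

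The five-week schedule comes from LAT4 alone. Pilot blots at two, four and five weeks will show whether it suits your carrier.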